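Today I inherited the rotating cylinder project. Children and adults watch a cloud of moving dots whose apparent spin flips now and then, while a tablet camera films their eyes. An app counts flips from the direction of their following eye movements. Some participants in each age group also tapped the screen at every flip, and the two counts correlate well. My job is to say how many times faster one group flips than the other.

I cannot simply divide the means. Correlation would survive the app overcounting slow flippers and undercounting fast ones, which would pull my ratio toward one. Steady false alarms plus proportional misses would do that: measured rate M = hT + f, for true rate T, detected fraction h and false alarm rate f. Evidence for this pattern is narrow, so I need to test this app.

I will plot app rates against tapped rates with the identity line, reading h from the slope and f from the intercept. Erratic tapping also flattens slopes, so I need an unambiguous cylinder with programmed reversals too. I will cross-check by matching events in a lag-centered window of about 1.5 seconds, allowing for chance, and blame smoothing only if misses favor brief percepts.

With shared errors, my ratio is (M2 − f)/(M1 − f). Fidgeting children may have different errors, which could even exaggerate the gap. In that case each group gets its own (M − f)/h. I will bootstrap participants through everything, check held-out data, and report both ratios, noting that passive viewing may change the coefficients.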